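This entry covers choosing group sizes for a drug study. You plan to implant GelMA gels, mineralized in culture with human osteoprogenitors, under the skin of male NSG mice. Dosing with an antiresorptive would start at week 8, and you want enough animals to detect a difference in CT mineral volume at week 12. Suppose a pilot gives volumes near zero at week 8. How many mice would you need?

More mice will not help, because there is no mineral left for the drug to protect. Without added BMP-2, these subcutaneous gels lose their CT signal within weeks and form no bone. Load each 65 µL gel with BMP-2 at implantation, starting at 22.5 µg in 40 µL fibrin glue. The implants then form bone with marrow and gain mineralized volume for about two months. Load both the drug and vehicle groups this way, and calculate group size from the mean and spread of week 12 volumes in a BMP-2-loaded pilot.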